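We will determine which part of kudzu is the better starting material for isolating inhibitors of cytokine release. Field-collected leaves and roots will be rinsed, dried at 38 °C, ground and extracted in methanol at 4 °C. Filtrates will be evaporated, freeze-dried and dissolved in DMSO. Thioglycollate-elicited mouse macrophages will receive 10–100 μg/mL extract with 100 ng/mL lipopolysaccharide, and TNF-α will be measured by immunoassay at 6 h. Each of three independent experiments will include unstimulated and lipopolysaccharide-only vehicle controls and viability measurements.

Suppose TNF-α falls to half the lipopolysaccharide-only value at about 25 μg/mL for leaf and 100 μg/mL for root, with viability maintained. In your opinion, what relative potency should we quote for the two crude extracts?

On the face of it, the leaf extract is about four times as potent as the root extract, since it halves TNF-α release at 25 μg/mL compared with 100 μg/mL. Viability is maintained, so cell loss does not account for either reduction.

Field-collected material does carry microbes, and roots in particular bring soil bacteria with them. If the root extract stimulated TNF-α release itself, that could offset some of its inhibition and exaggerate the advantage of the leaf. There are no extract-only wells to show this directly, so the question is whether such stimulation could be large enough to matter.

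That is unlikely under these conditions. The material is rinsed, and cold methanol is a poor solvent for endotoxin and for the large polysaccharides that often make aqueous plant extracts stimulatory. More importantly, every treated well already receives 100 ng/mL lipopolysaccharide, which is at or near the plateau of the TNF-α response for these macrophages. As a rough illustration, even if endotoxin made up a generous 0.01% of the dried extract, the highest dose would add only 10 ng/mL. That could activate resting cells, but going from 100 to 110 ng/mL would barely change their output. A stimulant acting through another receptor would have to survive the same extraction and add substantially to an already near-maximal response, and nothing here suggests one.

The straightforward comparison holds. I would quote the leaf extract as approximately fourfold more potent than the root extract per unit mass of dried extract, with half-inhibitory concentrations of about 25 and 100 μg/mL for lipopolysaccharide-induced TNF-α at 6 h. Give the spread across the three experiments, and keep the ratio approximate because the root value lies at the top of the tested range. On potency, leaf is the better starting material for isolation.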